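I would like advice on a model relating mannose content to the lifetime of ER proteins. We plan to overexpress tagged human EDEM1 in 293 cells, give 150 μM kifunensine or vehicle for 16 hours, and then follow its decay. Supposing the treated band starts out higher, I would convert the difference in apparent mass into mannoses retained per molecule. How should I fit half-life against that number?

Overexpressed EDEM1 loses its signal sequence slowly, and after this long, high-dose treatment it can run above its control even without N-glycans. Your conversion could therefore count another change as mannose and carry that error into the fit.

Settle this before collecting decay curves. Denature starting lysates from both conditions and incubate each with and without PNGase F by the manufacturer's method. Run one gel, with comparable EDEM1 loads in adjacent digested lanes. If those bands differ, repeat with a stronger or longer digest.

Co-migration lets you assign the shift to N-glycans, although apparent mass is too crude for counting residues. A gap after complete digestion means that the two EDEM1 populations differ in something else as well. That might be signal sequence retention or another modification, but the cause is unknown, so do not subtract a signal peptide's mass as a correction.

Measure mannose content from glycans released from isolated EDEM1. If the digested gap persists, report half-life by treatment and do not assign its change to mannose alone.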